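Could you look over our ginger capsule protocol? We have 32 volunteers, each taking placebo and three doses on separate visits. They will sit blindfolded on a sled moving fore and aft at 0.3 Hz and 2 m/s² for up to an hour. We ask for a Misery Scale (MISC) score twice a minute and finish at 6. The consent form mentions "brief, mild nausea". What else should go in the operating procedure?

MISC puts symptoms in order without telling you how long each stage lasts. Mild nausea (6) can turn into retching (9) or vomiting (10) inside 30 seconds, sometimes after a long flat stretch. Your consent form therefore promises too much.

1. Decide whether you can accept vomiting. This matters most. If you cannot, finish at the first score of 5 or higher, or at 4 if prevention matters more than data. Neither cutoff is validated or guaranteed. Either way, have volunteers speak up the moment symptoms change.

2. If you keep 6, multiply headcount by risk. Across four visits, allow for about a quarter retching or vomiting, which is eight of your 32, though it could approach half. For a single visit, use 6–25%, or two to eight people. Base consent wording and cleaning supplies on the upper end, and take no credit for the ginger. At your acceleration, expect nearly everyone on placebo to reach 6 within the hour.

3. Never lengthen a ride on a reassuring forecast. The usual models with fast and slow pathways always level off, so they miss late surges. Fit MISC = a·t^b to each volunteer's scores against time t. When b exceeds 1, symptoms are accelerating and those forecasts are least reliable. A smaller b does not establish safety.

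4. Get your comparison from early symptoms. For steadily rising responses, divide final MISC by minutes of exposure. Model fits to ratings up to 3 can give a useful indication of susceptibility, whereas fits ending at 2 tell you little.

5. Pilot the procedure and keep scoring after the sled halts, since records cut off at 6 conceal what follows. Count events per volunteer and per visit, and lower the cutoff if needed. No events among n people still allows a risk near 3/n.

These rough rates rest on thin evidence, mainly from susceptible young men, so your volunteers may differ.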